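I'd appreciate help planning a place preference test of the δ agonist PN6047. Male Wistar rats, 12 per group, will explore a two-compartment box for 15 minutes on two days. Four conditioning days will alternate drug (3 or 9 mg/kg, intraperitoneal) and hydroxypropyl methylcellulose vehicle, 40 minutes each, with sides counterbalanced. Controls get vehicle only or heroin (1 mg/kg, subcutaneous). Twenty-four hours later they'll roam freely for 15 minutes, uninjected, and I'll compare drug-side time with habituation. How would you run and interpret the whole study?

The score depends on where a rat chooses to stay, so altered movement is the first concern. A δ agonist can change activity, but testing occurs without injection at least 24 hours after dosing. Distortion would require a residual or conditioned effect strong enough to restrict sampling of the compartments, which is unlikely. Recording crossings and distance during the test will check it.

Sensitivity matters more. Four alternating days provide only two drug pairings, which should suffice for heroin but could miss weak reward. This limits the strength of a negative conclusion without invalidating the design.

Initial side bias could also create an apparent gain if drug were always paired with the less preferred side. Counterbalancing addresses this, provided the groups have similar baseline times.

To run the study, use the second habituation session as baseline and exclude strongly biased rats by a preset rule, such as more than 80% of time on one side. Balance both the drug side and the order of drug and vehicle days. Inject just before each 40-minute confinement, match the vehicle route to the treatment, and keep lighting, cleaning and time of day constant. Assign vehicle-only rats a nominal drug side in advance. Calculate each rat's test minus baseline time on the drug side, then compare each treatment with the vehicle group, for example by Dunnett's test.

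Vehicle rats should show little change, and heroin rats should show a clear increase. If heroin fails, a null result for PN6047 is uninterpretable. If heroin works, an increase over vehicle with PN6047 indicates reward and a decrease indicates aversion. The likeliest outcome for a selective δ agonist is little or no shift at either dose. That should be reported, with confidence intervals, as no detectable place preference at these doses after two pairings, which falls short of excluding all abuse liability.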